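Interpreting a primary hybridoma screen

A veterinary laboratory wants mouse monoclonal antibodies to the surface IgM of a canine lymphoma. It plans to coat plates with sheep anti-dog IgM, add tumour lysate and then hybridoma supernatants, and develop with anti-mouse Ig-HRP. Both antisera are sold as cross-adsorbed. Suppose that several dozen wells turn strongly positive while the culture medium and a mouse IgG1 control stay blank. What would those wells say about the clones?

They would identify candidates, but some might mean only that the clone secretes IgM. In screens that capture antigen from human B-cell lysate with goat anti-human IgM, mouse IgM clones score positive across the board, even with both reagents adsorbed. The capture serum may still recognize mouse IgM, or the IgM may simply stick in the well. With a sheep serum and a canine antigen, this is a risk to check, and neither medium nor an IgG1 control can reveal it.

First, run irrelevant mouse IgM and IgG through the complete assay at supernatant-like concentrations, with and without lysate. If both stay at background, continue with the planned screen. If the IgM gives a signal, take the following steps.

1. Screen the supernatants in parallel with protein G-HRP. Coat these plates with F(ab')2 fragments of the capture antibody, because protein G binds intact sheep IgG, as it does goat IgG. Include lysate wells without supernatant to check the background. Expect all signals from mouse IgM clones to disappear, including those from any true binders.
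2. Keep the anti-mouse Ig assay, which covers the mouse subclasses better.
3. Isotype the hits. A well positive only with anti-mouse Ig may contain IgM or an IgG that protein G detects weakly, so do not discard it untyped.
4. Retest the hits without lysate to find which signals depend on the tumour material.

If IgM antibodies are also wanted, put irrelevant IgM on capture-coated, non-immune sheep Ig-coated and blocked-only wells, all without lysate. Signal confined to the capture coat points to recognition by the serum, and directly coated antigen is then the first thing to try, with irrelevant IgM and antigen-free controls. Signal on the other wells too points to stickiness, which direct coating may not cure.

For an ordinary IgG reagent, advance the lysate-dependent IgG clones to specificity testing.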